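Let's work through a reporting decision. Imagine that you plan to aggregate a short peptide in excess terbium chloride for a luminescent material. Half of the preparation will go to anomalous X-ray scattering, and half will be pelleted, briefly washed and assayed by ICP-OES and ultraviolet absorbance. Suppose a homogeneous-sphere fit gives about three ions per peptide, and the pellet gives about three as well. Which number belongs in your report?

You may remember that this type of fit can go badly wrong. For one short lanthanide-binding peptide in excess terbium chloride, it exaggerates the count by a factor of roughly ten, and subtracting a salt blank doesn't cure it. The X-rays respond to any terbium concentrated in the particle, and the model has only the peptide to give it to. The remedy there is to include a separate salt phase beside the complex and water, and to count just the metal in the complex.

Now look at what we have on the board. Emission spectroscopy tells us how much metal stays in the washed pellet, and absorbance tells us how much peptide is there. Neither relies on the sphere model, and the material comes from the very same preparation. If our fit were seriously overcounting firmly bound terbium, its answer would sit well above the pellet's. The answers match, so an extra phase would add parameters that this count doesn't need. Stay with the homogeneous sphere and write down three, citing both measurements.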